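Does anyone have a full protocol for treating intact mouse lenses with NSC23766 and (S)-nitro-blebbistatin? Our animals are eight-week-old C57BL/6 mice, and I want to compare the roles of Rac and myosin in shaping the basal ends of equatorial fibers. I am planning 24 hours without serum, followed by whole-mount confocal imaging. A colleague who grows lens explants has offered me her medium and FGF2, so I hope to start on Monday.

Accept the FGF2, but mix your own medium at **1 ng/mL**. Hers may contain about 100 ng/mL to drive differentiation. FGF suppresses Rac-dependent protrusions, and even 5–25 ng/mL reduces them further and pushes tips closer together. Your Rac inhibitor could appear inactive simply because little remains to inhibit. You do need some FGF2, or the controls will develop extra protrusions and misshapen hexagons.

1. Supplement M199 with BSA (0.1%), L-glutamine (2 mM), penicillin (100 U/mL), streptomycin (100 µg/mL) and amphotericin B (2.5 µg/mL).
2. Dilute FGF2 to 1 µg/mL in PBS containing 0.1% BSA. Pipette 10 µL into each 10 mL of medium for all groups.
3. Begin with 100 µM NSC23766 or 40 µM (S)-nitro-blebbistatin. Don't round the latter up to 50 µM, which gives abnormal fibers, as does 200 µM NSC23766. Confirm that you are below toxicity in this medium, and titrate afresh if you substitute another blebbistatin. Equalize solvent between wells; 0.2% DMSO is fine.
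4. Leave the lenses at 37°C under 5% CO₂ for 24 hours.
5. Fix them, along with some freshly dissected lenses, in 10% neutral buffered formalin for between three hours and overnight.
6. Incubate overnight at room temperature in PBS containing 1% Triton X-100, phalloidin and Hoechst.
7. Line up your vehicle and fresh images using the fulcrum, where the youngest fibers are anchored apically. Their bases should be clean hexagons, with lamellipodia on the slightly older fibers behind them. If the hexagons show spikes and stress fibers, suspect too little active FGF2. If tips are compressed and the lamellipodia have gone, suspect too much. In either case, run 0, 0.5, 1 and 5 ng/mL and use whichever looks most like fresh tissue.
8. Inspect optical sections for shorter fibers and nuclei displaced apically, which indicate that myosin inhibition took effect.

Don't skip step 7. The doses have modest, mostly descriptive backing, your batch may differ, and even 1 ng/mL can trim normal lamellipodia. Revalidate if you culture beyond a day.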